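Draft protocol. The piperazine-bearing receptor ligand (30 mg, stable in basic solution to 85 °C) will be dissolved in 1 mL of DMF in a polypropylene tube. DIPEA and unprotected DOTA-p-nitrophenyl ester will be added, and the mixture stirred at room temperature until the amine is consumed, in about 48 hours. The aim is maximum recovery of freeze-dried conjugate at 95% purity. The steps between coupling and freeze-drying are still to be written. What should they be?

Comments. The draft's only checkpoint concerns what goes into the reaction, while the reagent has multiple exposed sites that nobody examines. Under those circumstances, the intended coupling can be complete with some of the product still in a modified form. Whether that can be reversed needs deciding before a separation removes it.

For this reagent, the modified forms have one to three additional p-nitrophenyl groups on the chelator, presumably on its remaining acids. Their source is not established. Immediate HPLC would lose all the ligand they contain, whereas heating is known to convert them into the desired conjugate. Please insert the following.

1. When the amine is gone, search the LC-MS data for amine + 386.18 + 121.02n, with n from 0 to 3. If only n = 0 is present, go to step 4.
2. Stir the mixture at 70 °C for 3 hours, without first concentrating or acidifying it.
3. Analyse a cooled sample for loss of adducts and growth of product. If adducts persist, continue with hourly checks, stopping if degradation appears.
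4. Cool, remove the solvent and purify on C18 in water/acetonitrile with 0.1% TFA. Freeze-dry fractions that are at least 95% pure and free of adducts and metal complexes.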